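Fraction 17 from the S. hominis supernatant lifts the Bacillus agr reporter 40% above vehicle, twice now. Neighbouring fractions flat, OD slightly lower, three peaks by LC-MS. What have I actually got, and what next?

You have a candidate activator of this reporter in a mixture, possibly an S. hominis autoinducing peptide (AIP), but first check the raw fluorescence. If the 40% is per OD, a 10% drop in OD alone contributes about 11%, and slower growth also lets GFP accumulate. Compare curves at matched OD.

Next, run a twofold dilution series of fraction 17, starting two to four times more concentrated, on the reporter, a strain lacking AgrC and cell-free wells. Include the equivalent fraction from uninoculated medium and saturating cognate AIP for scale. Basal AgrA activity can limit the full response to about twofold, so 40% may be substantial. Dry the fractions thoroughly, since residual acetonitrile or TFA could explain the lower OD. A dose-dependent rise requiring AgrC supports real activation, a rise without AgrC suggests a growth effect, and a rise without cells is fluorescence. Also test against cognate AIP near its EC80, because a weak activator may be a partial agonist that inhibits in competition.

Meanwhile, compare the three masses with those predicted from your isolate's agrD, allowing for different tail lengths and water loss on cyclisation. Check fractions 16 and 18 too, as any peak equally abundant there is an unlikely cause.

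If the activity holds, separate the peaks on a shallower gradient from a fresh culture, retest each, and confirm by MS/MS and a synthetic standard. If activity disappears on separation, check recovery and recombine them. Before calling it an agr activator, test it in the species your AgrC came from, by reporter or RNAIII RT-qPCR, because some AIPs that inhibit natively can activate in Bacillus.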